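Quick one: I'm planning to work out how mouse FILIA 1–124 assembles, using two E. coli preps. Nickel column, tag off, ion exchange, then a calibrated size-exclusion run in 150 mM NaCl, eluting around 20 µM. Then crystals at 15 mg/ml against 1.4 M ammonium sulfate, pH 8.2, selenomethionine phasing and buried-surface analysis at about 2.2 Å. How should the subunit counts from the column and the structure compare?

Let's ride along with one FILIA molecule. It folds in E. coli, meets potential partners, and stays in mild conditions through purification. On the sizing column, it spends tens of minutes at around 20 µM in ordinary salt, so it keeps a partner only if their association is reasonably tight.

In the drop, it sits at roughly 1 mM, fifty times higher, while ammonium sulfate encourages contact. Could that force a dimer? It will certainly acquire lattice neighbours, but those usually touch through small patches of a few hundred square ångströms. A stable partner typically buries roughly a thousand or more per subunit, with a well-packed core, and 2.2 Å lets us see the difference. A real mismatch would need a convincing interface that nevertheless falls apart at 20 µM, which is possible but less likely. The column checks this independently, before the molecule ever meets precipitant.

Its shape could also make it elute early, though a modest extension is unlikely to mimic a full doubling.

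We should expect the counts to agree. If it pairs, we'll see roughly 28–30 kDa on the column and one dominant two-subunit interface in the crystal. We should count that assembly using symmetry mates too, since the asymmetric unit can hold a different number.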